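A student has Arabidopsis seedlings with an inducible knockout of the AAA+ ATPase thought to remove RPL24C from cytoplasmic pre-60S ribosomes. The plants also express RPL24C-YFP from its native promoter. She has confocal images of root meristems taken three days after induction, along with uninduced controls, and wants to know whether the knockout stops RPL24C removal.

**1. Can cytosolic RPL24C-YFP answer her question?**

No. In these roots it starts about as bright in the cytosol as in the nucleolus, and blocking release lowers its cytosolic signal. Fluorescence sums free and particle-bound protein, so the bound pool can grow while the total shrinks. Expecting the rise familiar from yeast, she would miss the block.

**2. What should she image?**

She should use YFP-NOG1-1, which is normally nucleolar and, judging from yeast, leaves the particle only after RPL24C. After checking that uninduced cytosol is dim, she should image induced and control meristems at about three days with identical settings. A rise in mean cytosolic intensity minus background indicates a block. The imaging evidence is limited, so her cutoff must come from variation among her own control roots.

**3. How can she confirm it?**

Leptomycin B at 10 µg/mL should hold a shuttling reporter in the nucleus. Since other maturation defects could also strand NOG1-1, she should analyze cytosolic 60S gradient fractions by mass spectrometry, normalized to total signal. RPL24C, NOG1-1 and BUD20 should all exceed control levels.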